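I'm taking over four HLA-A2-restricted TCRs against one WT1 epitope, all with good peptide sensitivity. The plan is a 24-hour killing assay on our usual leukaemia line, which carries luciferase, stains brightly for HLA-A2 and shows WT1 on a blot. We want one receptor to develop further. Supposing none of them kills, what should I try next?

HLA loss would be everyone's first guess, but the staining excludes it.

More telling is that all four failures would share one target. Detectable protein doesn't establish that enough of a given peptide reaches the surface, and pulsing skips that step. I could end up cloning replacements for receptors that were adequate all along.

With WT1 this is just a suspicion. It comes from hepatitis B, where an S172 TCR can overlook one antigen-positive hepatoma line yet recognize a higher-expressing relative or an unrelated transfectant. Antigen dose with modest avidity may be the explanation, but background hasn't been excluded, so I should vary both.

I'll keep the receptors and change the targets, preparing these now for the first run. I need our line overexpressing full-length WT1, an unrelated HLA-A2-positive line given the same construct, and WT1-negative counterparts. I'll titrate TCR-positive cells from 1:1 to 1:50 and read IFN-γ alongside killing. A receptor gets dropped for nonrecognition only on a target that another of the four recognizes specifically.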